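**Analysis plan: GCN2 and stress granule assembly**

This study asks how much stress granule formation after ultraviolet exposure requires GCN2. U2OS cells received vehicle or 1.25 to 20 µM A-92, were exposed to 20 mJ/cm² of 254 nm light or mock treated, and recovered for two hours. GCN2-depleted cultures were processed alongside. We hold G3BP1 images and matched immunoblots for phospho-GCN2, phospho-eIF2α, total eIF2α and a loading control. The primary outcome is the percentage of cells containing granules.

The dose for the primary comparison will be fixed from the eIF2α blots before any images are scored. Loss of GCN2 Thr899 phosphorylation will not be required, because it can persist after A-92 has blocked substrate phosphorylation. Requiring it could misclassify effective treatment as failure, or select a dose that itself stresses cells and confounds the granule counts.

For each lane, R will be phospho-Ser51 divided by total eIF2α. The residual response will be (R[UV, drug] − R[mock, vehicle]) / (R[UV, vehicle] − R[mock, vehicle]). We will select the lowest concentration with a residual near zero and with R[mock, drug] no higher than R[mock, vehicle].

Because findings on this behavior vary among laboratories, we will verify that GCN2 depletion gives comparable suppression. If other kinases sustain Ser51 phosphorylation, irradiated depleted cells will define the target.

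Granule frequency will then be compared among vehicle, the selected dose and depletion. Some granules can form despite GCN2 loss, so their persistence will not justify switching to a higher concentration.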